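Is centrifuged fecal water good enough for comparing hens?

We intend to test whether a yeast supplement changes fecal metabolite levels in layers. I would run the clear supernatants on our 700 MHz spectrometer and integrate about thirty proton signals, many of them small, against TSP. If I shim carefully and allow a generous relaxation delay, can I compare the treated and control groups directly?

Best answer: I'd ultrafilter first. Chicken fecal water gives a broad background, mainly across 1–5 ppm, that varies among samples and gets integrated along with your small peaks. It appears even when TSP is sharp, and it survives a doubled relaxation delay.

Why is it there? Large molecules tumble slowly and give broad lines, and ultrafiltration removes nearly all of the background, so residual macromolecules are a reasonable explanation. That remains an inference, but it doesn't affect the advice, since filtration works whatever the source.

Spin 500 μL of water through each 3 kDa filter for 5 minutes at 14,000 × g, ten times over, to get rid of glycerol. Follow with 350 μL of supernatant for 30 minutes at 14,000 × g and 4 °C, and analyze what passes through.

Expect lower readings than from unfiltered samples. Whether the gap reflects background removed or metabolites caught on the membrane is unsettled, so measure recovery with a spike added before filtering if you need absolute values. For your supplement comparison, filter every sample the same way.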